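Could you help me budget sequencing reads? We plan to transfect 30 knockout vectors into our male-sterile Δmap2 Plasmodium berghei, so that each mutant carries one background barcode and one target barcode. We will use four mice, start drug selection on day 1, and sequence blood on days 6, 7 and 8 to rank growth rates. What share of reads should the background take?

The usual worry is that untransfected parasites will add background reads, but selection should have cleared them by day 5, before your first sample.

A subtler question is whether a mutation chosen for one effect has others, since different processes can depend on the same protein. When Δmap2 females are crossed to Δnek4 males, the background share drops and varies widely in oocysts and salivary glands, possibly because sporozoite development suffers. That is why Δhap2 is favoured for crosses.

All your samples, though, come from blood, where the Δmap2 share holds steady. A slow-growing mutant loses both its barcodes together, leaving the balance unchanged. Expect close to 50%, keep your line, and order twice the reads that you need for the targets.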